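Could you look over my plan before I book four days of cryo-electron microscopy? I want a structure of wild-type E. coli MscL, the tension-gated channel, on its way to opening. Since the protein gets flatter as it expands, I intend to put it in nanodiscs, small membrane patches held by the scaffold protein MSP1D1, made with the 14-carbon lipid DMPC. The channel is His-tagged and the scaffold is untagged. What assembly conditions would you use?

The detail that matters is DMPC. Although it normally forms thin membranes, it leaves E. coli MscL closed in nanodiscs. The longer, saturated lipid DSPC shifts this channel into flattened, partly expanded states, for reasons that remain unsettled. Make DSPC your sample and keep DMPC as the closed control.

1. Dissolve each lipid in 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside, pH 7.5.
2. Combine channel, MSP1D1 and lipid at a 1:1:80 molar ratio for 40 minutes at room temperature.
3. Remove detergent with Bio-Beads overnight at 4 °C, and recover loaded discs on nickel resin.
4. Image both samples briefly and compare averaged side views.

Look for a shorter membrane-spanning region in DSPC. It loses about a third of its height in the best-resolved state, though particles vary. If both samples look closed, try extracting lipid with cyclodextrin. If both look flat or the averages are poor, check disc quality. If only DSPC gives flattened channels, book the four days.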